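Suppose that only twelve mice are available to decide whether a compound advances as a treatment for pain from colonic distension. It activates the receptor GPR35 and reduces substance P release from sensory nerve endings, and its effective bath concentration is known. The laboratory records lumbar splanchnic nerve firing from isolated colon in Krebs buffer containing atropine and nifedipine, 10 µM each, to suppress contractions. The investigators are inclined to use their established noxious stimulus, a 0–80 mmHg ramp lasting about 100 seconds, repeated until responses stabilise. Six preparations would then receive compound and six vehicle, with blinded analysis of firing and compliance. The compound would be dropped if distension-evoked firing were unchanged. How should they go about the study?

Stretch activates colonic afferents directly through mechanosensitive channels, while substance P mainly amplifies their response. A compound that reduces its release can therefore lower firing only if released peptide is contributing at the time. In healthy colon, that contribution may be small even at 80 mmHg, since a noxious pressure does not guarantee a sensitised nerve.

The stabilising ramps could shrink it further. Each may release some peptide, but isolated endings cannot be resupplied from their cell bodies, the bath washes peptide away, and NK1 receptors internalise after stimulation. We cannot say how much of this occurs here, but a response that has settled may be largely direct mechanical transduction. Unchanged firing could then make us discard a compound that works well against hypersensitivity.

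We might also suspect nifedipine, because calcium entry drives peptide release. However, sensory endings have N-type channels and calcium-permeable TRP channels that it does not block. Removing nifedipine and atropine would bring back contractions that confound firing, so we would keep both. Changes in wall stiffness could mimic analgesia, but the compliance measurement already covers that.

Six preparations per group will detect only a large effect, roughly 1.8 standard deviations with conventional power. We should therefore spend them where the mechanism has most room to act. Activating TRPA1 releases substance P and sensitises colonic afferents, and calcium entering through that channel should largely bypass nifedipine.

We should keep the blinded, six-against-six comparison but test sensitised distension, because the risk of a false negative is otherwise substantial. After only enough ramps to establish a baseline, we would apply compound at its known concentration or vehicle, record a ramp, then give one TRPA1 agonist challenge and distend again. The main outcome would be each preparation's increase in firing, with the earlier ramp still answering the original question. We should drop the compound only if vehicle preparations clearly sensitise and the confidence interval excludes a worthwhile reduction with treatment.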